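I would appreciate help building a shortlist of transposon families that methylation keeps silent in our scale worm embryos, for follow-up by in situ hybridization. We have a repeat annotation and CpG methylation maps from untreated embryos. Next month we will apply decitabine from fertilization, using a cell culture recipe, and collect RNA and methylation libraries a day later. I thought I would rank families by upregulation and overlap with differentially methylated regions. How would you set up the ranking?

Your ranking means something only if the embryos lose methylation and keep developing, so establish that first. Otherwise you may rank responses to arrest.

Borrowed cytidine analog recipes often fail. Decitabine halts Owenia eggs before they divide, 5-azacytidine injures them with no detectable demethylation, and zebularine achieves a loss of a few percent. In Nematostella, each is toxic, whereas GSK-3484862 demethylates deeply and spares development.

Begin with parallel dishes of decitabine, zebularine (10, 25, 50 and 100 µM), GSK-3484862 (about 5 µM, not yet established for annelids) and matched solvent. Measure global methylation across three or more crosses using shallow enzymatic methyl sequencing with conversion controls. Adopt the lowest dose that repeatedly lowers it in properly patterned larvae. For 80% power, collect around 8(s/d)² + 2 crosses, taking d and s as the mean and standard deviation of the paired losses.

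Drop the overlap requirement, because scattered loss may produce no significant regions. Confirm the global decrease, then rank families by upregulation of intergenic copies that were methylated in controls. They remain candidates until independent evidence, such as DNMT1 disruption, supports them.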